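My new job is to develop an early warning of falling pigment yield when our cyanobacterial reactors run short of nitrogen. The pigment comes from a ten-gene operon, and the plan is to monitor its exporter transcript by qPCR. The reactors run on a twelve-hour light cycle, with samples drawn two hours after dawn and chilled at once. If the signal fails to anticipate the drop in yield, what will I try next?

Daily rhythms are everyone's first suspect in cyanobacteria, but our fixed sampling hour takes care of time of day.

I'm more uneasy about choosing an indicator merely because it belongs to the right group. Genes copied onto a common RNA can still go separate ways under stress, probably because different stretches are made or destroyed at different rates.

Our exporter could therefore hold steady, or even climb, while synthesis transcripts and pigment decline. That pattern can occur in nitrogen starvation, though I can't assume it here. I would be issuing false reassurance, and might abandon RNA monitoring with a useful marker sitting next door.

A failure would count against the exporter transcript alone, because one gene doesn't automatically report on its operon. Next I would follow all ten separately in three depleted and three fed cultures, daily through depletion and recovery, with pigment per cell and bleaching from the same samples. I would line up each transcript against yield, allowing about a day's lag. Only after seeing which genes track the product, and one another, in our strain would I cut the panel down for routine use.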